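It is easy to assume that formaldehyde, which attacks amino groups, must ruin antibody staining of a bacterial capsule bearing them. In fact, some loosely attached capsules stain better with polyclonal serum after fixation. Enough binding sites survive, and cross-linking probably stops the capsule from washing away.

Likewise, disrupting membrane vesicles with the detergent Tween-20 can increase their count in an assay for two surface proteins, probably because the fragments still bear both. In each case, the detected feature withstands a treatment expected to abolish it.

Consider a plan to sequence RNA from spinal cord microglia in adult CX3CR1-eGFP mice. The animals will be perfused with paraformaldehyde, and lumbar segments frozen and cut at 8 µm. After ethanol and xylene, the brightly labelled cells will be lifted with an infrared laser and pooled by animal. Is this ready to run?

The plan contains a precaution against an assumed loss, and such assumptions often underrate strong signals. Fluorescence is the counterpart of antibody binding, and dehydration is the feared treatment. Fixative helps the capsule assay, but here it reduces the yield and quality of the RNA being sought.

In brain, bright soluble eGFP stays identifiable without aldehydes after sucrose treatment, although plain freezing usually leaves it weak. Cord may behave similarly, but needs a pilot first. Perfuse one mouse with 20 ml of buffered saline and 20 ml of 20% sucrose. Keep the cord overnight in cold 30% sucrose, then freeze it in isopentane at −40 °C. Look for distinct cells after full dehydration and drying, and an RNA integrity number above 8. Consider fixation or rapid immunolabelling only if this fails.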